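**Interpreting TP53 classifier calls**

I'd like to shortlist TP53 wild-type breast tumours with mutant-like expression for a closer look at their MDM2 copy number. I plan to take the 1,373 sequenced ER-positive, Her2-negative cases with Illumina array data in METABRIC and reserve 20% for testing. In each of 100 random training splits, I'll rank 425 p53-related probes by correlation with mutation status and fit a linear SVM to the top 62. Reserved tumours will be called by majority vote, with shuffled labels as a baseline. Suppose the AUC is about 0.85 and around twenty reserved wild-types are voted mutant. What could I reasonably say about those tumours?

Suppose the shortlist proved misleading despite a good AUC and a shuffled baseline near chance. One explanation would be a cohort or array quirk shared by the training and reserved tumours. To create the group, however, that quirk would have to track mutation status across many p53-related probes. Genuine expression differences are a much likelier source of an AUC of 0.85, and selecting probes within training splits protects the test set. Transfer to another platform is untested, but is unnecessary for a shortlist within METABRIC.

A likelier failure lies in interpretation. The reserved set contains about 275 tumours, of which roughly 220 might be wild-type, so twenty calls represent about 9%. That is an ordinary false-positive rate at this AUC. Mutation also tracks proliferation and luminal B character, which shuffling cannot distinguish from p53 loss. This limits mechanistic claims, although the resemblance itself remains real.

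The follow-up also depends on whether MDM2 is among the selected probes. As a p53 target, its high expression may count towards wild-type and hide some amplified tumours. The other probes should dilute this effect, and refitting without MDM2 and its neighbours would measure it.

These tumours can reasonably be described as having no detected TP53 mutation but mutant-like expression on this classifier, making them suitable candidates for the planned examination. They are not yet a distinct subtype or demonstrably p53-deficient. Their MDM2 copy number should be compared with that of the other reserved wild-types, allowing for proliferation. With only twenty candidates, a lack of enrichment would say little.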